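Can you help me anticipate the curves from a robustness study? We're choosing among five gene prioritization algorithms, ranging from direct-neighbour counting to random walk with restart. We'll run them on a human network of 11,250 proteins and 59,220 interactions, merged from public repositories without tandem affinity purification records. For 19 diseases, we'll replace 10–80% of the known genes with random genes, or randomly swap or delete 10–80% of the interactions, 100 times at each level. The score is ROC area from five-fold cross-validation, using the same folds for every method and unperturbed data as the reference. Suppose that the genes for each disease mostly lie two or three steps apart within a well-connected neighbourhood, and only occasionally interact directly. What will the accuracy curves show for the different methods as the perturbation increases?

I begin with what each method can see. A held-out gene usually has no training gene as a direct neighbour, so neighbour counting gives it zero, tied with most of the network. Random walk with restart and similar propagation methods collect evidence over two or three steps, and a well-connected neighbourhood supplies many such routes.

With an average degree of about 10.5, three steps reach much of the network, so I wonder whether hubs could swamp that signal. They would if the disease genes were no better connected to one another than to everything else. Your premise of a shared neighbourhood argues against that, although pure shortest-distance scores will discriminate less well than methods that sum over paths.

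I also wonder whether quirks of this merged dataset could determine the outcome. Study bias and the omitted purification records will affect absolute accuracy and may reorder similar algorithms. To reverse the main contrast, though, they would have to make direct links the dominant signal, which you have stipulated they aren't. All methods share the network and folds, so the comparison holds for this setting.

I therefore expect the propagation methods to start clearly highest, at very roughly 0.7–0.85, and neighbour counting to start around 0.5–0.6, with limited-range methods in between. Replacing disease genes should bring a steady decline towards 0.5, closer to linear or faster if the random replacements also count as test positives. Deleting interactions should be gentlest, with alternative paths sustaining accuracy at first and a steeper fall at roughly 60–80% loss. Swapping should usually hurt more, because it adds misleading routes while removing real ones, although degree-preserving swaps may leave accuracy somewhat above chance if the disease genes are highly connected. The curves will converge under heavy perturbation. Neighbour counting will look flattest because it has little accuracy to lose, so I would choose on absolute ROC area across the range, which should favour random walk with restart or a close relative.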